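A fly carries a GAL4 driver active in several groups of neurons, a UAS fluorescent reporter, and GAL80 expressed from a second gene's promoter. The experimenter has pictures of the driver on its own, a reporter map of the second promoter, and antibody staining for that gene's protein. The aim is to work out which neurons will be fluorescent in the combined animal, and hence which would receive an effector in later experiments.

Begin with what makes a cell fluoresce. Let A be its amount of GAL4 and R its amount of GAL80, expressed as the GAL4 it can inhibit. In a simplified picture with tight binding,

active GAL4 ≈ max(A − R, 0).

The cell is visible if this remainder produces enough reporter to detect. Subtracting one expression map from another assumes that R roughly matches or exceeds A wherever the second promoter is active.

Neither map establishes that. A promoter map made through GAL4 is amplified, so a bright cell may have a small R. Native protein is a better guide, but says nothing about A. Both can therefore overpredict loss, and the procedure follows from this.

1. Rank the cell groups by driver strength as a proxy for A, and note native protein as a rough proxy for R.
2. Expect retention where protein is undetectable, and provisional loss where it is present with moderate driving. Where A is largest, allow for escape, particularly with one GAL80 copy.
3. Because neither amount is known, observe the outcome. Image the precise genotype and dosage next to siblings lacking GAL80, using independent markers to name the cells.
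4. Trace projections too, because counts vary enough to conceal the loss of one neuron.
5. To eliminate survivors, raise R with another copy or a GAL80 specific to them, then reimage.
6. Attribute an effect abolished by GAL80 to the cells seen to switch off. A persisting effect may arise in any remaining cell.

DvPdf-GAL4 with one Cry-GAL80 copy fits this reasoning. The fifth small ventrolateral neuron and the CRY-positive dorsolateral neuron switch off. The PDF-positive small ventrolateral neurons remain on despite their CRY, as apparently do the CRY-negative dorsolateral neurons. This evidence is qualitative, and the ratio explanation is inferred, so each new pairing needs its own images.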